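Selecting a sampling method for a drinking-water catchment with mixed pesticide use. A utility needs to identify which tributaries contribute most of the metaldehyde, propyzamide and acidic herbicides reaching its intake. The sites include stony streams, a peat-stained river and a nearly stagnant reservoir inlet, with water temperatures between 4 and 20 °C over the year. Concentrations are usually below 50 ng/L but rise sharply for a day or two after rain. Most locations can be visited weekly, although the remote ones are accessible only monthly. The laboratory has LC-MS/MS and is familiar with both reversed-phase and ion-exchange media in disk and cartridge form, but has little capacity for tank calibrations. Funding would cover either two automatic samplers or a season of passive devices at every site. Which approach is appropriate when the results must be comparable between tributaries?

Use passive samplers at every site. They integrate short rainfall peaks over the same periods, whereas two automatic samplers cannot compare all tributaries during the same storms.

1. Deploy duplicate membrane-covered disk samplers, such as Chemcatchers, with HLB for metaldehyde and propyzamide and anion-exchange disks for acidic herbicides. Bare Empore anion-exchange disks can start deteriorating after about a week in fast water. Include field blanks and cover spring and autumn to winter applications if possible.
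2. On common dates, exchange HLB disks fortnightly and anion-exchange disks weekly, since even with membranes, uptake of some acids, including mecoprop, can start levelling off after about six days. Exchange both monthly at remote sites, treating those acid results as semi-quantitative and probably low. Overlap short and monthly deployments at two accessible sites to check linearity, particularly for metaldehyde and the acids, before ranking remote tributaries.
3. Use identical housings in similar currents, and log temperature. Apply published sampling rates for the same configuration, treating differences below about twofold as unresolved.
4. Check uptake against frequent bottle samples at the stagnant inlet, where it will be slower, and the peaty river, where organic matter may compete for exchange sites. Use labelled standards to correct ion suppression.
5. Multiply concentrations by gauged or area-scaled discharge to rank contributions. These loads will be underestimates where concentration and flow peak together.

Organic DGT is the better passive device if currents cannot be reasonably matched and diffusion coefficients are available for your compounds. Its gel reduces flow dependence, at some cost in sensitivity. Flow-paced automatic samplers become preferable afterwards, for measuring accurate loads in the two worst tributaries.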